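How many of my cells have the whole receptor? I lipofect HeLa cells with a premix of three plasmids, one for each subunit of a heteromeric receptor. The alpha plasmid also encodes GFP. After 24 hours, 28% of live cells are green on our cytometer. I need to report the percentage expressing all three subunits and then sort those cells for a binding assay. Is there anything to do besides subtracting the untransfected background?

Only your alpha plasmid has a reporter, so the other two are unmeasured. Premixing can deliver thousands of copies per cell, but uptake does not guarantee expression. With three plasmids, perhaps only half of the cells expressing anything detectably express everything, and extra DNA tends to add toxicity without helping.

Give beta and gamma their own distinguishable reporters, away from any channel your ligand uses. Run single-plasmid transfections for compensation. Set each threshold with a transfection containing every plasmid except that one. Then count and sort live singlets above all three thresholds, report any-positive and all-positive percentages separately, and rerun some sorted cells to check purity.

For your existing data, the complete percentage is 28% × c / [c + q(1−c)]. Here c is the all-positive share of expressing cells, and q is the share of partial expressers that are green, between 1/3 and 2/3 if the plasmids behave alike. Taking c as one half gives about 17–21%. Label that an estimate, because evidence for c comes from one cell line and reagent. The three-color run will supply your own value.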